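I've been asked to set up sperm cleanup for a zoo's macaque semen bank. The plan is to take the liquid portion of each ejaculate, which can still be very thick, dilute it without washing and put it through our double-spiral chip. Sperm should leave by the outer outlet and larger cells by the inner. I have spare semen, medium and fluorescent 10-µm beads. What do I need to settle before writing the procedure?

My first instinct is to run it once and count sperm, but that count could look excellent with hardly any cleanup. In a double spiral, highly viscous unwashed human semen does exactly this. Even at 50-fold dilution, most leukocyte-sized beads move outward on the first pass, while the sperm stay where they belong.

For that material, the answer is to recirculate the sperm fraction. The first one or two passes separate badly, then performance returns, and four remove nearly all the beads while retaining most sperm. I can't assume that macaque semen shares either the failure or the rescue, so I'll work in this order.

First, I'll record the dripping thread length to find my thickest sample. The human grades give me a reference: low is up to 2 cm, intermediate is 2–4 cm, and high is over 4 cm.

Second, I'll add beads to a 50-fold dilution of that sample and to medium alone, and run each once at identical flow. Concentration times volume gives me the bead total at each outlet. If a much greater share exits on the sperm side with semen, I have the problem. I'll check where the sperm go in the same run.

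Third, if the beads have shifted, I'll try the human recipe of four passes at 2 mL/min per channel. Each time, the outer collection becomes the next feed and the inner collection goes to waste. The crucial thing is not to quit when the first collection is full of beads.

I'll need to measure our dead volume beforehand, since that recipe takes 50 mL down to about 3 mL.

Finally, I'll express the beads, round cells and sperm in the product as fractions of what I loaded. If the large particles are cleared and most sperm remain, four passes go into the bank's procedure for thick samples.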